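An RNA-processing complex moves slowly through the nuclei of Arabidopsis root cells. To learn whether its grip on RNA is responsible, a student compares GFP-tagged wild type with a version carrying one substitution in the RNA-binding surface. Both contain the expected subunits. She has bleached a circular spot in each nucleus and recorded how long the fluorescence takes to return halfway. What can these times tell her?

For spot radius w, apparent diffusion is D ≈ 0.22w²/t½. With rapid exchange on immobile sites, D = Dfree/(1 + R + P), where R and P are the ratios of RNA-held and partner-held complexes to free ones. Normal assembly suggests that Dfree is unchanged, but lowering either R or P raises D. Isolating R therefore requires preserving P, so compare endogenous partners per purified complex between mutant and wild type. Likewise, unchanged D is informative only if the mutation eliminates R, so verify lost RNA binding directly in that construct.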